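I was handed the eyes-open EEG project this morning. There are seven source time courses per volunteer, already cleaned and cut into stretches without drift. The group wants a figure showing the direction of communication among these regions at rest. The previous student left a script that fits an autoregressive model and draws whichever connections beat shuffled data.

Above all, I need a nonlinear cross-check. I'll run partial mutual information on mixed embedding (PMIME) across all plausible lags and compare its nonzero edges with the script's. A handful of nonlinear interactions can make an autoregressive model invent connections everywhere, and phase shuffling won't remove them. If the script's graph is far fuller and substantially different, I won't trust even its linear-looking parts.

PMIME can itself stumble on frequency-specific EEG coupling, so anything both nonlinear and band-confined stays unresolved. Since reports conflict, I'll test both on known networks simulated with our length and spectra.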